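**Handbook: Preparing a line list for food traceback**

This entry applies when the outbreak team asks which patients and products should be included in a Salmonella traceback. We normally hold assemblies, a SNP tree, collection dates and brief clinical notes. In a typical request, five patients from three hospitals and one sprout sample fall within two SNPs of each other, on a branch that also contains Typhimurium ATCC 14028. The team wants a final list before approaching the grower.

Do not strike off any entry because it matches 14028. Descendants of this control strain circulate outside laboratories, and core-genome distance cannot distinguish them from stocks. Automatic exclusion could remove real patients and the food that made them ill.

1. **List three candidate origins for each isolate.** These are contamination or mix-up, laboratory-acquired infection, and a food, animal or environmental source. The tree is compatible with all of them.

2. **Obtain control-strain records from every handling laboratory, including ours.** Practice varies, and some use serovar Nottingham instead. Contamination is unlikely where 14028 is absent and more credible where it was handled manually alongside the specimen.

3. **Compare whole assemblies with the reference and each other.** Exclude contaminating DNA and sequencing controls first, since they can mimic gained genes. Engineered transposons or markers indicate laboratory origin, whereas new natural plasmids or prophages favour time outside. Most isolates have neither, so draw nothing from absence.

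4. **Confirm sources, dates and places across the wider cluster.** Contact submitters, because provenance is partly self-reported. Independent recoveries by laboratories without the strain support circulation. This check is essential for other control strains, where evidence of circulation is thin.

5. **Request full exposure interviews.** Cover foods, animals, laboratory jobs, practical classes, household contacts and biological waste transport. These help separate routes of infection. Lack of a laboratory link is no evidence of contamination.

6. **Arrange independent culture of fresh specimens and product.** Reculture the originals if necessary. Contamination does happen, and resequencing an isolate cannot rule out an event that preceded its isolation.

7. **Issue a provisional list.** Retain symptomatic, culture-positive patients unless independent evidence indicates contamination. State that the lineage occurs in both stocks and real infections and that the source is unresolved. Link patients to each other or to the sprouts only with epidemiological support, because unrelated settings can yield identical core genomes.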